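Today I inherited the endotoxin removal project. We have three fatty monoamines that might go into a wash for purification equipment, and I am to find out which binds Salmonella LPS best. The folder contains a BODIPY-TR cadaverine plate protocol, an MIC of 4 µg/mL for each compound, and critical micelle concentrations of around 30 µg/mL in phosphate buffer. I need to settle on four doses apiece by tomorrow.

The signal arises because the probe is dim while bound to LPS and brightens when a competitor frees it. Brightness only tracks binding if the freed probe stays bright. With greasy monoamines, it may crowd into mixed amine–LPS micelles and quench again, so readings can sink from roughly twice the MIC.

I could be tempted to trust anything under 30 µg/mL, but that figure describes the pure compounds, and the downturn can begin at about half of it. Neither clear wells nor an LPS-free control would reassure me.

I will dose at 0.5, 1, 2 and 4 µg/mL, since substantial displacement may appear by 1 µg/mL. The mechanism is unproven and this range may not transfer to Salmonella, so I will first run one amine up to 16 µg/mL with identical LPS, probe, buffer and incubation, then adjust.

My response will be 100 × (sample − baseline)/(reference − baseline), using LPS plus probe as baseline and adding 60 µg/mL colistin for the reference. I will rank ascending stretches at equal molarity, report falling points without fitting them, and avoid calling any peak saturation.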